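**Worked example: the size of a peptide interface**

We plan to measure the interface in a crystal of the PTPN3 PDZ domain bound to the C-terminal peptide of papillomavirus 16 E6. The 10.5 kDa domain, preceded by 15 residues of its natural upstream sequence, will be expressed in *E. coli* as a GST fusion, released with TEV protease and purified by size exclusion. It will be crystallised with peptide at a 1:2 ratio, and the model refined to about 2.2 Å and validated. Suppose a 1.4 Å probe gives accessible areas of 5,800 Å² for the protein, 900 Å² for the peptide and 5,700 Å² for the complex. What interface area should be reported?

Let's start with the surface that disappears on binding. Separately, the partners expose 5,800 + 900 = 6,700 Å², and together they expose 5,700 Å². We have therefore buried 1,000 Å² across the two surfaces. That is a sensible size for a PDZ groove holding about five or six residues.

Could the 15 upstream residues mislead us? To change the area by even 10%, they would need to add or remove roughly 100 Å² of burial, about a residue's worth of peptide contact. Merely packing against the domain elsewhere won't do that, because the same surface appears in the protein and complex terms and cancels. They would have to touch the peptide or reshape the groove. Since they are natural sequence, and PDZ termini generally lie away from the groove, a substantial artefact is unlikely, and any direct contact would be visible in our model.

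Could we run short of peptide? At typical crystallisation concentrations, a twofold excess leaves a few hundred micromolar free, against usual PDZ dissociation constants of roughly one to tens of micromolar. Most sites should be filled, and slightly incomplete occupancy would weaken the density without shrinking the calculated contact.

We should report an interface area of about 500 Å², defined as half the total buried solvent-accessible area of 1,000 Å², using a 1.4 Å probe. We should state both numbers because conventions differ, and note that they describe the modelled residues of this construct in its bound conformation.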